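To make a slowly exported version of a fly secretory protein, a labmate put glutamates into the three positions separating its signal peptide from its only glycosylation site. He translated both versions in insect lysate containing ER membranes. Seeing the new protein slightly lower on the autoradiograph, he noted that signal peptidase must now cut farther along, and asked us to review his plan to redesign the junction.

Cleavage may be normal. Acidic residues there can leave an intact sequon unused, placing the mutant one glycan, about 2–3 kDa, below wild type, which can be glycosylated despite adjacent co-translational receptor binding. Before redesigning, he should run both proteins beside their asparagine-to-glutamine counterparts and compare protease-protected bands, with and without Endo H. If his mutant matches both standards and only wild type drops, it is cleaved but unglycosylated. Evidence is sparse, labs disagree, and some acidic mutants retain the sugar, so these lanes must decide.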